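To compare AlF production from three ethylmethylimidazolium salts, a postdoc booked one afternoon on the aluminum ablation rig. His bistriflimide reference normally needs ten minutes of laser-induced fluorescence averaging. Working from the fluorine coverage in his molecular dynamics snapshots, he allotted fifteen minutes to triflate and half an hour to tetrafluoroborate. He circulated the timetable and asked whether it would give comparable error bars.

AlF yield from ablated aluminum can differ more than tenfold between anions whose fluorine is similarly exposed. His timetable therefore gives the extra time to the wrong liquid. Triflate should be very faint, while tetrafluoroborate should roughly match the reference despite its sparse surface fluorine. Padding the simulation with a small chemical correction will not fix this.

He should rebuild the schedule from measured signal ratios, starting with r = 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. The reference time is then divided by r if signal shot noise dominates, or by r² if background dominates. Tetrafluoroborate needs roughly ten minutes. Triflate, at 0.07, needs about two and a half hours or about 34 hours, respectively.

I would have him begin triflate at high fluence, interleave reference scans at that same setting, and integrate each delay profile only until wall-scattered AlF is about to return. Because the starting ratios rest on a single apparatus, a short pilot should come before he rebooks.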